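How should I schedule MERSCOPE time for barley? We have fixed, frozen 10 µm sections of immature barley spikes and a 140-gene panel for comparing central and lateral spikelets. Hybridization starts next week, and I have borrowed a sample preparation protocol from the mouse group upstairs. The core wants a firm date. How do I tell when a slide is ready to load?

Use fluorescence. Mouse protocols wait for transparency, but cell walls survive protease and detergent, so usable spikes may never clear. Before hybridization, photograph DAPI-channel autofluorescence, photobleach in 70% ethanol for 3–8 hours, and compare at identical settings. After embedding, clear with proteinase K for one day at 47 °C, then hold without enzyme at 37 °C for one to four days. Recheck on the run day, bleaching 3 more hours if bright. Load when background has dropped and DAPI-stained nuclei stand out. These timings come from wheat, so pilot one barley slide first.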